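This method is for purifying heme-loaded CYP152 decarboxylases, such as the P450s OleTJE and OleTLA, after strong overexpression in E. coli. Purifying straight after lysis leaves roughly half of the enzyme without heme, even from a supplemented culture. Incubating the lysate with hemin first raises occupancy to about three quarters and the yield of heme-bound enzyme about 1.5-fold.

Heme supply in E. coli limits loading during expression. After lysis, soluble apoenzyme probably takes added hemin into its heme pocket and becomes true holoenzyme. Why the last quarter stays empty is unknown.

Supplement the culture with 0.5 mM δ-aminolevulinic acid and 0.05 mM hemin, and co-express ferrochelatase and GroEL/ES. Clarify the lysate, add 0.02 mg hemin per mg total protein, and incubate for 16 hours before purifying. For example, 40 mL at 20 mg/mL needs 16 mg of hemin. Incubate only once, as repeating the treatment after purification adds no more bound heme.

One way to do this with His-tagged enzyme is to lyse in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0. Centrifuge, add 0.1% (v/v) polyethylenimine to the supernatant, and centrifuge again. For the incubation, try dissolving the hemin freshly in dilute NaOH, adding it dropwise, rechecking the pH, and mixing at 4 °C in darkness. Afterward, spin out any precipitate, load onto Ni-NTA, wash with 50 mM imidazole, and elute with 250 mM. Desalt by gel filtration into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5. These columns can also remove excess hemin.

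Occupancy is moles of heme per mole of enzyme, and one way to measure it is with pyridine hemochromagen and Bradford assays. Treated enzyme is active, but the heme assay also counts any misbound heme, so measure activity per heme as well.

For CYP152 hydroxylases, other P450 families or unsupplemented cultures, check before committing an extra day to every preparation. Split one lysate, purify half directly and half after hemin treatment, and adopt the step if occupancy and total activity rise together.

Direct purification is right when untreated occupancy is already high. Otherwise, for an overexpressed CYP152 decarboxylase, supplement the culture and give the lysate one 16-hour hemin incubation by default.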